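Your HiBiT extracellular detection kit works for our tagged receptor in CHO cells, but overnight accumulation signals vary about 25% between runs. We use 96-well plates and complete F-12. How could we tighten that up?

The likeliest cause is variation in cell number and condition, which an overnight incubation amplifies. Seed from cultures at 70 to 80% confluence within a narrow passage range, count carefully, and keep the cells mixed while dispensing. Around 10,000 to 20,000 per well is a reasonable start. If you transfect transiently, that may be the biggest contributor, so use a stable pool or freeze one large transfected batch in single-use aliquots.

Next come timing and medium. Fix the accumulation period to within about 30 minutes, starting from a medium change, and reserve one serum lot, since serum affects both expression and luminescence background. Limit evaporation by filling the outer wells with PBS, and let freshly seeded plates sit at room temperature for 20 minutes so that cells settle evenly.

Detection is the third candidate. Make the reagent fresh, give plates the same temperature equilibration, mix identically, and read at a fixed time, such as 10 minutes after addition, with the same reader settings. Bicarbonate-buffered F-12 drifts alkaline on the bench, so 10 to 25 mM HEPES helps.

To find the source, include medium blanks, untagged cells and a dilution series of HiBiT control protein in your medium on the next three runs, using single-use aliquots. Also measure sister wells with the HiBiT lytic assay and a viability assay. If the control protein moves with your samples, the problem is detection. If it holds steady while viability tracks the signal, it's cell number. If only the extracellular and lytic signals move together, it's expression, and their ratio should be much tighter. If the extracellular signal varies alone, suspect trafficking or shedding, and read the supernatant separately, since the assay sees both surface and released tag.

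Raw luminescence often shifts this much between days, so report each result relative to a reference condition on the same plate, with at least four wells each. A between-run CV of 10 to 15% after normalization is a realistic target. If you can't reach it, try thaw-and-use cells with a shorter accumulation window.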